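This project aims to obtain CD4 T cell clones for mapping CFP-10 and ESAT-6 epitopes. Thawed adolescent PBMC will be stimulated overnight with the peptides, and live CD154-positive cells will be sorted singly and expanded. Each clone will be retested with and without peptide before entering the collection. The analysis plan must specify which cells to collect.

CD154 alone can mislead when it is used to declare a person sensitised. In overnight intracellular assays of thawed adolescent PBMC, it often appears before the interferon-gamma release assay turns positive, although labs differ and that use needs a local check. Here the gate only supplies candidates, and retesting establishes each clone's specificity. An irrelevant cell costs some culture work but never enters the collection. We will therefore sort live CD154-positive CD4 cells, gated against the unstimulated control, and retain the clones that respond specifically to peptide.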